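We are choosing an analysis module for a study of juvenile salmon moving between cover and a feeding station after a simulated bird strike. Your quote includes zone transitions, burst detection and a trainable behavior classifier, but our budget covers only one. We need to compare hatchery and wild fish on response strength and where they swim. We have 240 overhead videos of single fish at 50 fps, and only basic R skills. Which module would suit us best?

I'd choose burst detection, provided the base tracking exports x and y coordinates for every frame. Confirm that before ordering. Response strength is the harder measure to extract yourself, while location takes only basic R, and 50 fps is adequate for comparing bursts of swimming.

I'd set up the analysis this way:

1. Calibrate distance at the fish's usual depth and mark the strike frame in each video. Record body length too, since hatchery and wild fish often differ in size.
2. Tune detection on about 20 videos drawn from both groups. Try a threshold of around three body lengths per second for at least three frames, adjust it against what you see, then fix it for all 240. Keep smoothing light, as it flattens peaks.
3. Measure response probability, latency, peak speed and burst distance. Add time spent motionless, because a frightened salmon may freeze instead of bolting.
4. In R, label each frame as cover, feeder or open water. That gives you time in each zone and latency to return to the feeder. Use the whole track for origins and destinations, since a burst may be only the fastest part of a trip, and fish often glide into cover after it ends. To label a burst's route, start with a second of track on either side, and check on video that this is long enough for both groups.

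Zone transitions would be the better purchase if you can't export coordinates, or if time spent hiding is your main measure of response strength. The classifier is worthwhile only if you need to separate behaviors with similar speeds, such as feeding lunges and escapes, and have time to label training examples.

At 50 fps, frames are 20 ms apart, so you won't resolve the initial C-start or small latency differences. Before paying, ask for a trial on a few of your own videos, including the one with the worst ripples from the strike, as these can produce false bursts.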